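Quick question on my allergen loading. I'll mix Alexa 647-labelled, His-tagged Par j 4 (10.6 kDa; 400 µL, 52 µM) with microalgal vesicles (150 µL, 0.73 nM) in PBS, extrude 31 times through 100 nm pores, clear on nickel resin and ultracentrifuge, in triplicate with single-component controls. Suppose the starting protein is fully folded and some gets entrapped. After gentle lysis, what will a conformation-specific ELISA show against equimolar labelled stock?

I'd first ask whether 31 passes could unfold the protein. Par j 4 is a small, compact polcalcin, only a few nanometres across, so it goes through 100 nm pores easily. The shear that reshapes vesicles is far too weak to pull it apart, and nickel clearance and ultracentrifugation are mild too. Its EF-hand epitopes can depend on calcium, but that applies equally to the stock if both are assayed in the same lysis buffer with the same calcium. The dye and tag are also shared.

Will there be enough to measure? You have roughly 7 × 10¹⁰ vesicles, which at 100 nm enclose about 0.03 µL. At about 38 µM protein after mixing, passive entrapment gives roughly 1 pmol, or 10–15 ng before losses. That's a tiny fraction of the input, but within reach of a sensitive ELISA, and matching molarity by Alexa fluorescence takes the yield out of the comparison.

I'd expect the released allergen to give essentially the same signal as the equimolar stock, with overlapping dilution curves, showing that the recognised conformation is preserved.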